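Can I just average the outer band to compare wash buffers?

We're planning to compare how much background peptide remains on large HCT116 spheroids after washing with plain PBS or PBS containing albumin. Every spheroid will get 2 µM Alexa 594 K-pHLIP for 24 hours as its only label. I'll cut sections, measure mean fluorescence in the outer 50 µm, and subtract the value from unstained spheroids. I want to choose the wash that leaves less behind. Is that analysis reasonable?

Yes, it is. Interpretation gets harder when spheroids receive pH-responsive pHLIP and someone uses the labeling to identify acidic cells. In large HCT116 spheroids with little necrosis, that peptide gives both a bright core and a nonspecific rim, so counting all labeled cells overstates the acidic population.

Your only label is K-pHLIP, the non-inserting version. It labels the rim and leaves the core unlabeled, and its nonspecific signal is exactly what you want to measure. You can go ahead with your outer-band average.

1. Take spheroids of similar age and size, label them as planned, and divide them between the two buffers. Carry your unstained spheroids through the same handling.
2. Wash twice, using the same volume, duration and temperature in both groups, so that the buffer is the only difference.
3. Fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm cryosections. Use sections through the equator, since a cut near the pole passes obliquely through the outer layer and makes it look wider.
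4. Choose a gain and exposure that do not saturate the brightest rim, and keep them for every image.
5. Outline each section and measure the mean intensity from the surface to 50 µm inward. Subtract the mean for the same band in unstained spheroids washed in that buffer.
6. Average any repeat sections to give one value per spheroid. Sections from the same spheroid are not independent replicates.
7. Divide the corrected mean for the albumin wash by the corrected mean for plain PBS, and report the ratio with its confidence interval. A ratio below one means that albumin left less peptide behind.

Report the measurement as residual nonspecific rim fluorescence and choose the buffer that gives the lower value. If the two are indistinguishable, keep plain PBS for simplicity.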